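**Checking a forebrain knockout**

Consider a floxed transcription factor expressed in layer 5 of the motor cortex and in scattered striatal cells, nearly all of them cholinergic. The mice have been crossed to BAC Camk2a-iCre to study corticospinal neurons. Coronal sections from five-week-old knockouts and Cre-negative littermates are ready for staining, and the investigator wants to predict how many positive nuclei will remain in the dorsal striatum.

Expect only 10–20% to remain if deletion is efficient. Although often considered specific to projection neurons, this driver recombines in roughly 80% of striatal cholinergic interneurons. Estimate the remaining fraction as 1 − f × r, assuming other expressing cells are spared and old protein has cleared. Here f is the share of positive control cells containing choline acetyltransferase (ChAT), and r is the share of ChAT cells labeled in a Cre reporter cross. Measure both, because existing evidence is limited. Count ChAT cells in each genotype too, since protein loss need not mean cell death.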